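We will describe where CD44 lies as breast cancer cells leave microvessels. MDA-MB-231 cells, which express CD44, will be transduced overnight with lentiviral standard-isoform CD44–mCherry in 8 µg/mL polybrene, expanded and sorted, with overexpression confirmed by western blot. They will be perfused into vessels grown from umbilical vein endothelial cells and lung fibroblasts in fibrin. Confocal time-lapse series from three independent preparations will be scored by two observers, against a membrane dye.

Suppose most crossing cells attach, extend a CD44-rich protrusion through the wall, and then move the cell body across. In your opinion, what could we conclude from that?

CD44 is a transmembrane receptor that binds hyaluronan outside the cell and connects to actin through ezrin, radixin and moesin inside it. An mCherry fusion lets its position be followed in living cells as they cross the wall of a perfused vessel. Any membrane protein can look bright in a protrusion simply because folds pack more membrane into each voxel, but the membrane dye accounts for this. If CD44 is rich relative to the dye, it is concentrated there. Time-lapse imaging establishes the order of events, and three preparations scored by two observers give reasonable assurance that the pattern is reproducible.

The main thing to weigh is whether an overexpressed, tagged protein is a fair guide to the native one. It would mislead most if it were foreign to these cells, were the wrong isoform, or failed to reach the surface. MDA-MB-231 cells already make abundant CD44, mainly the standard isoform, so the construct adds to a protein they normally handle, and its position can be seen against the membrane dye. Extra copies would also tend to saturate anchoring sites and spread over the surface, blurring a local concentration. Overexpression might alter how often cells cross, but that rate is not what you are describing. The brief polybrene exposure is long past once the cells have been expanded and sorted.

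I would therefore accept the descriptive conclusion. In this model, most of the CD44–mCherry cells that cross do so in sequence: they attach to the endothelium, send a CD44-enriched protrusion through the wall, and then bring the cell body after it. CD44 is thus present at the invading front before the body moves, well placed to engage the endothelium and surrounding matrix. Whether crossing requires CD44 is a separate question for a knockdown or blocking experiment, and your account of where it lies stands without one.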